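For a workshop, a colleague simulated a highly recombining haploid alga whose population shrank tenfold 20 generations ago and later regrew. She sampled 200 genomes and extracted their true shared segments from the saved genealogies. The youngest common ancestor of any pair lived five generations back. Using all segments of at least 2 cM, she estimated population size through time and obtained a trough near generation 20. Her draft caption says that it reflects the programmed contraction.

Most people would first lay the estimated curve over the programmed history, and that is the right move here.

A trough at this position in IBDNe deserves more suspicion when a sample contains immediate relatives. Their segments, younger than 1.5 generations, can help create one without any demographic event or calling error. Taking them out greatly weakens the artifact in simulations, though unknown ages make that hard with real organisms.

Her genealogies settle the matter. No pair has a common ancestor more recent than five generations, so the filter would delete nothing. The segments are exact, and the contraction is independently known because she programmed it.

She should keep every genome and the 2 cM minimum. A longer cutoff would only weaken the older estimates, and it retains relatives' segments even where they do occur. She can add the true history and confidence intervals to the plot and keep her caption. Since results vary among labs, workshop participants should check recovery with fresh random seeds and their own species' parameters.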